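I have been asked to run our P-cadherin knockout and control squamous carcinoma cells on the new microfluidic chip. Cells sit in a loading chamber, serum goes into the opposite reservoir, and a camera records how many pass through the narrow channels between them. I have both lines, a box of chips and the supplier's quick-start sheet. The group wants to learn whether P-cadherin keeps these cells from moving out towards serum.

Ordinarily I would inject a dilute suspension of prestarved cells and apply serum as soon as they stuck, but that would leave my controls without the contacts I am supposed to test. An isolated control cell could enter a channel as easily as a knockout. Swapping a porous filter for channels does not change that.

So the starvation has to happen inside the chip, at a density where cells touch. I will load about 120,000 cells per cm² of chamber floor, which means 6,000 for 0.05 cm². Both sides get medium without serum, insulin or IGF1 for 12 hours. Then I will photograph the channels to record early entrants and add serum to the far reservoir, slowly enough to leave the layer intact. My readout is new knockout crossings divided by new control crossings.

I am borrowing from melanoma transwell work on another protein, so I need a spare chip showing viable controls with P-cadherin at their borders. Until I see that, I cannot take matching counts to mean that P-cadherin is irrelevant.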